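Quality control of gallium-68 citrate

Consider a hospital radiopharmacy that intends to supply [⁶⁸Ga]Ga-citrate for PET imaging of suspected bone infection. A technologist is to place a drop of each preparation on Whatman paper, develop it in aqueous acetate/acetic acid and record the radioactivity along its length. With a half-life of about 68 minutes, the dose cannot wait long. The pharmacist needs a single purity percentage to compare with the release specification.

Conventionally, activity at the origin is assigned to free gallium and activity at the front to product. The weakness of this reading is that free gallium can occupy both positions under these conditions, so a poor preparation may give a convincing trace.

The behaviour is not seen uniformly across laboratories, and each pharmacy should test for it before supplying doses. Develop one strip bearing generator eluate and another bearing product, with everyday materials and technique. An eluate strip that is blank throughout the product zone justifies keeping paper.

Where eluate does enter that zone, replace the paper with iTLC-SG and develop in 100 mL water containing 1.36 g sodium acetate and 0.58 mL acetic acid. Free gallium (Rf about 0.1) is then well resolved from the citrate complex (Rf about 0.9). Run the two controls afresh and divide the trace between their peaks. Purity is the product count divided by the whole-strip count, multiplied by 100.

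Reject any dose that fails on paper, since the error only flatters it. Accept a passing figure only from a system whose eluate control stays out of the product zone.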